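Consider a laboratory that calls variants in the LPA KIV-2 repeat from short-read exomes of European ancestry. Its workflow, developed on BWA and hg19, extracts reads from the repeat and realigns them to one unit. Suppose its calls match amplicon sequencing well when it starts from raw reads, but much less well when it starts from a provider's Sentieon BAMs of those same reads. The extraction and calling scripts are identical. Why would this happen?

The two analyses use different first alignments. Whenever reads are selected by mapped position, that alignment is part of the method, because it determines what reaches every later step. Realignment to one unit can reposition an extracted read, but cannot recover one that was left out. KIV-2 has nearly identical neighbors, and here the effect is large: replacing a provider's Sentieon alignment with the validated BWA alignment can recover roughly 20 percentage points of F1, which combines precision and recall.

The responsible part of the pipeline has not been isolated. The programs may apportion reads differently between the repeat and its neighbors, yet differences in reference, options or filtering are equally possible. Neither aligner is established as generally better, and the same size of loss should not be assumed for other pipelines or less homologous repeats.

The correction does not require identifying the component. First, compare the BAM headers with the validated aligner, version, options and reference. Where they differ, remap all reads to the whole genome with the validated command, at a cost of one full alignment per sample.

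Next, count LPA reads bearing the workflow's signature motif for the B subtype. The cutoff is the mean plus 2 standard deviations of counts in known noncarriers. This marker misclassifies occasional samples and should not be assumed to transfer beyond European ancestry.

Then extract within the strict repeat boundaries, without the flanking kringles. Retain the entire repeat for samples above the cutoff, and drop the B unit's first exon for those below. Both choices improve accuracy, and remapping replaces neither. Finally, realign to one unit and call variants.

Aligning the whole exome straight to the unit is no shortcut, since it gives many false calls at LPA. The laboratory should set aside the calls from the provider's BAMs and use those from its validated alignment.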